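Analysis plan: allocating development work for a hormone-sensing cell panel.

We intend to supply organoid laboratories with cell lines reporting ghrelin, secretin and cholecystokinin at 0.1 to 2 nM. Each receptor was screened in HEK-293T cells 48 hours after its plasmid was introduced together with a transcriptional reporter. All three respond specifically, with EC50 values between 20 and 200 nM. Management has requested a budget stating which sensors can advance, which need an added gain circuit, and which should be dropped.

The budget will first fund a stable pool for every candidate. Transient screening can inflate EC50 beyond a hundredfold, enough to cancel a good sensor or pay for needless circuitry. Further plasmid titration is no substitute, because it leaves the suspected cause, unequal copy numbers among cells. The effect is thinly documented and may differ by receptor, so screening values will not be rescaled.

Each receptor and its reporter will be integrated using Sleeping Beauty vectors with distinct markers, followed by about ten days of selection. Triplicate wells will receive vehicle or 1 pM to 10 µM hormone for about 24 hours, alongside identically handled transient and receptor-free controls. Log EC50 will be estimated from independent four-parameter fits that reach both plateaus.

A sensor will advance if its pool responds in graded fashion across 0.1 to 2 nM, above the vehicle mean plus three standard deviations. Passing and marginal pools will each undergo a screen of a few dozen clones. Money for gain circuits will be released only where stable cells remain inadequate. Every finished line will undergo antagonist, organoid medium and passage testing.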